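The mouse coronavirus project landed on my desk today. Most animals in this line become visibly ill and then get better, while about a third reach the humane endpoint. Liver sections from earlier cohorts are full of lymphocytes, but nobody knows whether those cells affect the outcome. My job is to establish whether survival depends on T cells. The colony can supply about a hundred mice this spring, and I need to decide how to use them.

The usual opening move is to remove CD4 and CD8 cells together and separate them only if more animals die. Its flaw is the assumption that losing both must do the most harm. These cells can injure tissue and restrain each other, so doubly depleted mice could resemble controls while either single depletion proves dangerous.

I will therefore run isotype, anti-CD4, anti-CD8, and combined groups together, with 25 mice apiece. Each depletion gets a log-rank test against isotype at 0.05/3, followed by corrected comparisons of combined against single depletion. That gives me reasonable power only for a steep fall, to about one survivor in five. A milder effect could escape me, so I will read the confidence intervals before calling anything negative.

Survivors may also stay sick or infected. I need daily weights, depletion maintained through recovery, and liver viral RNA around day 21.

I should not count on a reversal, because the evidence comes from one immunodeficient model and findings elsewhere are mixed. Laying survival, weight, and late virus side by side will show our pattern.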